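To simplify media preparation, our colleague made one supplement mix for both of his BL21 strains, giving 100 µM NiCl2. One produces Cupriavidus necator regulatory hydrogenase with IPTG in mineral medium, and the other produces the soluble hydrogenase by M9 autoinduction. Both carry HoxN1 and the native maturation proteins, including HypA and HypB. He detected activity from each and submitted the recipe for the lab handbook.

Nickel optima do not transfer reliably between expression systems, and the cause is unresolved. His regulatory enzyme may benefit from 100 µM despite HoxN1. His soluble enzyme should need only 1 µM, with or without HoxN1, and probably loses activity at 25–100 µM. Merely detecting activity cannot reveal that loss.

Since experience elsewhere is inconsistent, he should verify each strain separately, growing triplicates at 0, 0.3, 1, 5, 25, 100 and 500 µM and measuring density and specific activity. The handbook should list the lowest dose giving each enzyme its full activity.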